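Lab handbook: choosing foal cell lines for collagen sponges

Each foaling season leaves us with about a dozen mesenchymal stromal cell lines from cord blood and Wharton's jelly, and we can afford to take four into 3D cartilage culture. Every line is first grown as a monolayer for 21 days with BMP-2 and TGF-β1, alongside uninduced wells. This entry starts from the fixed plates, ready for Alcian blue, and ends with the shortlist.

Count only blue that lies outside cells. Poor cartilage formers can stain as strongly as good ones, but their colour is intracellular, and total dye cannot reveal that.

1. Stain at pH 1 and photograph coded wells at 10× and 20× in brightfield and phase contrast, which shows cell borders. Do this before extraction erases the stain's location.
2. Label fields unstained, intracellular, extracellular or mixed. Matrix spreads between cells, whereas cellular stain leaves clear gaps. Leave clumps unresolved unless their edges show matrix, because stacked cells also look dark.
3. Pass only lines whose extracellular blue reproducibly exceeds their controls, since cartilage requires deposited matrix.
4. Rank by the fraction of fields with matrix, induced minus control. This score is unvalidated, so differences within replicate scatter are ties. Favour cord blood in ties, but keep jelly lines that deposit matrix eligible.
5. After 28 days in sponges, check safranin O, collagen II protein, collagen I and mineralisation. Include a rejected line if possible, because the screen rests on limited, qualitative evidence.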